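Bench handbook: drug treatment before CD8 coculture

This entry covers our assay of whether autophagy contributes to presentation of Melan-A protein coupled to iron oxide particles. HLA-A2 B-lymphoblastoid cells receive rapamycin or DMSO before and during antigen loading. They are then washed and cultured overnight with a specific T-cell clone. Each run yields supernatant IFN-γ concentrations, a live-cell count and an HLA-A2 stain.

These concentrations reflect everything rapamycin does to the coculture.

1. Plan for less IFN-γ, because suppression can survive washing despite induced autophagy and normal viability, uptake and HLA-A2. Evidence is limited, so pilot your line.
2. Give every condition a minimal-peptide arm with a matched, subsaturating response. Peptide bypasses processing, so it exposes general suppression.
3. Test ln(particle drug/DMSO ratio) − ln(peptide drug/DMSO ratio) against zero across runs. Subtraction cancels suppression that scales both arms equally.
4. Measure labelled-particle uptake before assigning any remainder to processing, because altered uptake also affects particles alone.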